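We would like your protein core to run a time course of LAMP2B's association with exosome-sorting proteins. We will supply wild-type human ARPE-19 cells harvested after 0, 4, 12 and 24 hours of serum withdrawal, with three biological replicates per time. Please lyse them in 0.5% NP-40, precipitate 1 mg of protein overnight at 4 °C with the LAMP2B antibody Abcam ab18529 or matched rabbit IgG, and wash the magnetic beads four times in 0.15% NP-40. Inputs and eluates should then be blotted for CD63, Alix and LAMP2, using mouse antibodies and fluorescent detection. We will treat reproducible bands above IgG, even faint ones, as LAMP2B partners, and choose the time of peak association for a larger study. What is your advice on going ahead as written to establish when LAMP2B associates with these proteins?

The main question is whether a band above IgG would have to come from LAMP2B. Several parts of your design are sound. Mouse detection antibodies limit interference from rabbit IgG, inputs reveal changes in abundance during starvation, and three replicates are reasonable for choosing a time point.

However, matched IgG measures sticking to beads and to antibodies in general. It cannot reveal what this particular antibody recognizes. The LAMP2 isoforms share their luminal domain and differ in the membrane-spanning region and short cytosolic tail, so selectivity depends on a small, partly similar sequence. I don't know that ab18529 cross-reacts in your conditions, but nothing in the plan excludes capture of LAMP2A, LAMP2C or an unrelated protein.

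Would the LAMP2 blot settle this? An antibody against the shared domain would confirm that some LAMP2 came down without identifying the isoform. Replication would not help either, because off-target capture is reproducible and could itself change with starvation. Accepting faint bands makes this especially consequential, and wild-type cells alone cannot resolve it.

Could the extraction mislead you too? Mild NP-40 may leave CD63 and LAMP2 in shared membrane complexes, and a tail-directed antibody may miss molecules whose tails are occupied. Harsher washing could lose real partners without establishing specificity, so I would keep your buffers and interpret positives as association, which may be indirect.

I advise against running the full course as written. First, let us run a pilot comparing wild-type cells with cells lacking LAMP2B but retaining the other isoforms, both fed and starved. A total LAMP2 knockout would not distinguish among isoforms. Proceed if the CD63 and Alix signals fall to IgG levels without LAMP2B while remaining present in the inputs, then choose the peak from background-subtracted partner signal relative to recovered LAMP2.

I am confident that this control is needed to assign the bands to LAMP2B, although I cannot predict whether the antibody will pass.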